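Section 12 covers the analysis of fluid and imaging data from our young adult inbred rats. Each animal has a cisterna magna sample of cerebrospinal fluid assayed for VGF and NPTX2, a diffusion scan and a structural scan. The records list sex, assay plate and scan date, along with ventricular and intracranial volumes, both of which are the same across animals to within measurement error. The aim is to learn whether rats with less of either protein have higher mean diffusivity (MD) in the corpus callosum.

1. Look at the spread of ventricular volumes before choosing the model. When it is wide, as it often is in aging, larger ventricles may dilute proteins while their fluid raises MD in neighboring voxels. That calls for refitting each protein with ventricular volume adjusted for head size. These rats have matching volumes, so ventricular size cannot produce a slope across animals, and the standard analysis applies.

2. Extract callosal MD with the usual white matter mask, and inspect each overlay, because poor registration can put the region in the wrong tissue.

3. Fit MD ~ protein + sex + assay plate, adding age if it varies. Run VGF and NPTX2 separately, since they may relate differently to white matter. Leave ventricular volume out, because here it would contribute little except measurement noise.

4. Correct for the two tests, and give each coefficient with its confidence interval so that readers can judge its precision.

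5. Describe any relationship as an association, because one sample and one scan per rat cannot establish cause.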